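# Assigning senescence markers to marrow adipocytes and stroma

In mouse marrow made fatty by repeated mechanical injury, p16 and SA-β-gal signal can lie mainly in adipocytes, with limited signal in stroma. Repeated injury converts some stromal cells into adipocytes that keep the Lepr lineage reporter, so pooled counts of marker-positive reporter cells can be mistaken for stromal senescence.

Conversion is a likely explanation for the rise in markers. Alternatively, stromal cells may become senescence-like before converting, or enter a p21-dominated state that these stains miss. Cdkn2a and Cdkn1a also rise in sorted mesenchymal cells, which probably include few adipocytes, so a stromal contribution remains possible.

The adipocyte predominance holds in young adult femurs two weeks after a second ablation, and shouldn't be assumed in aging or lean marrow. In any tissue, however, a heritable reporter marks ancestry rather than current identity, and bulk qPCR cannot identify the expressing cells. Co-staining is cheap, so do it by default.

## Procedure

1. Stain 7 µm cryosections of control and injured marrow, pairing each senescence marker with perilipin for adipocytes and LepR for stroma. Use antibodies to perilipin (P1873), LepR (AF497) and p16 (ab241543) at 1:200, and SPiDER-βGal at 1:2000 in citrate–phosphate buffer for 1 hour at 37 °C.
2. Score adipocytes and stroma separately. This adds manual counting but shows which carries the signal. It does not establish functional senescence.
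3. Check whether the marker-positive fraction of reporter cells still exceeds controls once adipocytes are excluded. If a nucleus is hard to assign, try z-stacks first.
4. For independent confirmation, one workable option requires separate p16-creER reporter mice. Give 2 mg of tamoxifen intraperitoneally two days before harvest, then co-stain for cell identity.
5. If stromal function matters, test it separately, because stroma can lose regenerative capacity while carrying little marker signal. A workable colony assay uses fewer than 10^5 nucleated marrow cells per cm², cultured for 21–28 days.

## What to report

Pooled counts are right for total marker burden in the lineage. Osteoblasts also inherit the reporter, so these counts represent stroma only where the scored regions contain essentially no labeled adipocytes or bone cells. Bulk qPCR is right for expression in the sorted fraction as a whole.

Without co-staining, report increased markers in the lineage and leave the source open. If the increase disappears without adipocytes, call it adipocyte-associated. If both cell types contribute, report each. Claim stromal senescence only when the increase persists in perilipin-negative, LepR-positive cells and an arrest or DNA damage marker agrees.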